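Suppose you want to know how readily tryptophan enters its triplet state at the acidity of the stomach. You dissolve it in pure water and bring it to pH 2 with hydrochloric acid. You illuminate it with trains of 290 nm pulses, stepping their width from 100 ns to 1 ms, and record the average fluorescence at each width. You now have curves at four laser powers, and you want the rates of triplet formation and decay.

The usual move is to fit those curves with dark states, assuming that molecules can only get dimmer as the pulse goes on. In unbuffered acid, however, tryptophan gets brighter between about 0.5 and 10 µs. That rise covers the triplet relaxation at 1–3 µs, so your fit finds too little triplet, or none.

Why would it brighten? Excitation probably lowers the carboxyl pKa, turning dim cations into brighter zwitterions, and the protons return about as slowly as the triplet decays. Buffer evidently speeds that exchange, even far outside its normal buffering range.

So remake the sample in 40 mM HEPES. This is the step that matters most. For 50 mL, dissolve 0.477 g, add tryptophan for a final 2–10 µM, titrate with HCl, and make up to volume.

Next, compare buffer concentrations from 0 to 40 mM at your highest irradiance. The rise should vanish and the shape should stop changing, because even a falling curve can conceal a small rise.

Then record at about 1% duty cycle and several irradiances from 5 to 90 kW/cm². Include a deoxygenated sample, which has a larger triplet amplitude.

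Fit everything together with a triplet, a radical relaxing in 60–100 µs, and a slower dark state. Below saturation, the triplet builds up at b = σΦ·τ·kisc, the product of excitation rate, fluorescence lifetime and intersystem crossing rate. If it decays at kt, its relaxation rate is b + kt and its amplitude is b/(b + kt). Use the lifetime for your pH, which approaches 1 ns in acid. Borrowing the neutral 3 ns makes kisc up to threefold too small.

For orientation, neutral solutions in air have kisc near 28 µs⁻¹ and kt near 0.74 µs⁻¹, though neither is independently established in acid. Remember also that your pulses cannot resolve a protonated triplet lasting a few tens of nanoseconds.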